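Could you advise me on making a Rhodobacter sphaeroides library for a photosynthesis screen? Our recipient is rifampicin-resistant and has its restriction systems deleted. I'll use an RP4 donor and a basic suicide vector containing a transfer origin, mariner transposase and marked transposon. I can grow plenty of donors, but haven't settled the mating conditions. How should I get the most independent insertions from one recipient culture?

Restriction of incoming DNA is the usual first worry, but your deletions deal with that.

You have an input that is easy to increase and a limited stock of material for it to act on. In that position, stronger treatment often helps only until it begins destroying what you hope to collect. People extracting blood spots meet this pattern when overnight lysis improves human DNA recovery but, for reasons still unknown, loses scarce malaria parasite DNA.

For you, the temptation will be to flood the culture with donors. That might raise the edited share of survivors while leaving fewer mutants, so you would select the wrong conditions.

Your vector lacks trbK, the gene by which natural RP4 limits further mating with a cell it has entered. Without it, excess donors can kill Escherichia coli recipients through repeated mating. Expressing it from the delivered DNA recovers more edited cells in several hosts, though you will need to check Rhodobacter.

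Insert trbK within the transposon, with a promoter and ribosome-binding site that work in your recipient. Compare it with the original vector at 1:1 and 10:1, in triplicate, keeping time and recipient input constant. Count total and edited recipients, including a donor-free control, and maximise edited cells per mating. If losses persist, lower the ratio or shorten the mating.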